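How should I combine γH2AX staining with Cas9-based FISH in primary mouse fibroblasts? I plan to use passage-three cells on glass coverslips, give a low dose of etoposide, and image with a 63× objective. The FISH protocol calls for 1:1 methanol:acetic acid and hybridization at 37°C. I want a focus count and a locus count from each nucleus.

**Best answer:** One of your measurements has to get past a harsh step required by the other. People often write such signals off, although a detector may need only one sturdy remnant. Collagen IV, for instance, stays prominent in mass spectra of membranes digested with collagenase, probably because its resistant ends are easily detected.

Your remnant could be antibody that is already bound. Assume it will wash away, and you might split the assays between coverslips and lose the pairing you want.

In U2OS cells, this fixative largely abolishes histone staining when it comes first, yet finished staining can survive it without crosslinker. Counts hold, though contrast and colocalization may fall. Reports from other labs are mixed, and survival in primary cells is only a suspicion.

Fix in methanol for 5 minutes at −20°C, block, and complete both primary and fluorescent secondary incubations. Then give the acid mixture 20 minutes at −20°C and wash three times in PBS. Skip formaldehyde, which probably obstructs Cas9. Pilot this against methanol-only coverslips over a dose series that includes your low dose. The counts should agree, both after the acid and after FISH.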